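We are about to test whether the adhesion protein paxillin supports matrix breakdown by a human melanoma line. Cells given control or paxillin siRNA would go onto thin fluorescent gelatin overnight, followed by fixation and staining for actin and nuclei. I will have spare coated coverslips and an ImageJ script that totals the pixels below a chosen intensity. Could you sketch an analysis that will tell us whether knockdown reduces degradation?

Look at the pictures before running the script. Some primary human glioblastoma lines tear fluorescent gelatin after siRNA against the kinase Pyk2. That is not established for your cells or target, but similar holes would inflate your score and could disguise an inhibition.

Compare raw gelatin with actin in both groups, watching for crisp gaps bordered by bright heaps. If the film is free of folds and tears, run the script. If a spare coverslip is torn, coat again. If only cells produce damage, have someone unaware of treatment mask it, and compare masked with unmasked area per nucleus at one threshold, counting nuclei only in scored regions. Record the torn area and cells lost. Keep the standard score if the conclusions match, and report both otherwise. Leave any inseparable condition uninterpreted.

*"Why would cells tear it, and does that change the plan?"*

The glioblastoma cells probably pull harder or fail to let go, though an off-target siRNA effect is possible. The plan stays the same, because a tear is dark whatever made it. Inspect both groups first.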